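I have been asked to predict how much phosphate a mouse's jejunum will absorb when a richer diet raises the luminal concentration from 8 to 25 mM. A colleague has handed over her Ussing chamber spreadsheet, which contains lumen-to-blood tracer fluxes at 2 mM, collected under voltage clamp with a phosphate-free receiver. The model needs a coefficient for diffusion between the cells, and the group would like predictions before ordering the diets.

Most people would divide her flux by 2 mM and scale up, and I nearly did. After all, NaPi-IIb is scarce in jejunum and saturates far below that. But saturation only tells me that its contribution has stopped growing. If it supplies half her flux, I would double the coefficient and double the predicted rise between diets.

So my first request is for matched tissue with everything turned around: 2 mM phosphate and tracer on the blood side, and none in the lumen. At zero voltage, diffusion alone would make this flux, Jba, equal her Jab. Her clamp and straight time courses cannot settle that.

If Jab is larger, I will use P ≈ Jba/C and Vmax ≈ Jab − Jba. Until then, I have only apparent total permeability. My model will keep the terms apart as Jab = Vmax·C/(Km + C) + P·C, with Km around 50 µM.

I also want runs near 0.1 mM for the carrier and 70 mM for diffusion, in pH 6 Ringer to limit precipitation. All runs need the same pH, which may mean repeating hers. I will adjust the high concentration to at least nine times Vmax/P, keeping the carrier to about a tenth or less, and look for a narrow confidence interval around one for Jab/Jba.

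Dilution potentials will be my cross-check. I will perfuse low NaCl followed by high phosphate, first on one side and then the other, subtract liquid junction potentials, and scale the Goldman–Hodgkin–Katz permeability ratios using tissue resistance. Ileum should outpace jejunum at 0.1 mM if our preparations preserve active transport.

There is too little evidence to borrow an active fraction from elsewhere. Even my P could be high through edge damage or secretion, and I cannot credit NaPi-IIb without an inhibitor or knockout. The predictions stay provisional, since 70 mM baths, with their osmotic and electrical side effects, cannot establish the passive share in a fed mouse.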